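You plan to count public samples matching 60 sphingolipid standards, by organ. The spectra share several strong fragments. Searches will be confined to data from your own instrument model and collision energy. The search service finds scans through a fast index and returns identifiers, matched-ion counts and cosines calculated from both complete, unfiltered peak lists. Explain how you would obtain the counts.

Model answer: Instrument differences might ordinarily distort the comparison, but the search covers only one model and energy.

Fast retrieval raises another question, which is whether similarity is judged on a pared-down record. When it is, conflicting details are probably hidden, and lipids with shared fragments can be greatly overcounted. Hits from a tool such as FASST must therefore all be rescored against raw spectra.

That error requires the reported score to come from simplified spectra. This service uses its index only to locate scans, and its cosine already includes every peak. Recalculating would return the same numbers.

I would filter directly on the reported values, beginning with a cosine above 0.7 and at least three matched ions. I would then join the organ metadata, count each sample once per lipid, and present the putative matches alongside the number of samples searched for each organ.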